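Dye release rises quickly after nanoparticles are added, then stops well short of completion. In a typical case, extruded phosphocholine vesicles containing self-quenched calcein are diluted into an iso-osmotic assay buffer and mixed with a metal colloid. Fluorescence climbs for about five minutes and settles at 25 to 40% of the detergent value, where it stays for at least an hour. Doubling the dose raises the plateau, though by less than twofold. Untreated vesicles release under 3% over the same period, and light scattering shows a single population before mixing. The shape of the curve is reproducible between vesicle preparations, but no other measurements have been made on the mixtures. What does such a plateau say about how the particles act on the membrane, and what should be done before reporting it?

The plateau most likely means that particles cause leakage as they bind, then are used up by irreversible adsorption or aggregation. It does not establish stable pores, or distinguish some vesicles emptying from all leaking briefly and resealing.

Before reporting it:

- Add fresh particles at the plateau. Another burst suggests particle depletion, while little response suggests saturated or resistant vesicles.
- Separately, add fresh vesicles. Further release means active particles remain.
- Check aggregation by light scattering, both in mixtures and with particles in buffer.
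- If this is citrate gold in saline, repeat with iso-osmotic sucrose replacing NaCl. Leakage can require gold and salt together, which untreated vesicles cannot reveal.
- Measure free calcein with particles, with and without detergent, since metal quenching can distort the percentages.
- Measure calcein lifetimes if possible. Unchanged self-quenching of retained dye indicates all-or-none release.

Report the initial rate and corrected plateau against particles per vesicle, stating the buffer composition.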